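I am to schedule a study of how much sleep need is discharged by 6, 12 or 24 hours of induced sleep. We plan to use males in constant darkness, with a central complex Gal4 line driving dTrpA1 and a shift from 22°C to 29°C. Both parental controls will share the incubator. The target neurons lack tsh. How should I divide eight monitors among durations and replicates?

Heat itself alters sleep, but the parental controls cover that.

What bothers me is that one genetic label defines everything we stimulate. Labels often extend to cells nobody surveyed, and the intended cells then get the credit. In rat fat cells being reprogrammed into myelin-forming cells, the marker O4 also appears on incompletely converted cells, flattering poor recipes.

Our label may extend into the ventral nerve cord. For one central complex driver, brain neurons induce sleep while the subsequent decrease probably depends on the cord. If ours behaves likewise, I could replicate a beautiful curve and wrongly call it discharged sleep need.

So the first run gets all eight monitors and one duration, 24 hours. I'll compare flies with and without tsh-Gal80, each with parental controls, and check by GFP that the cord goes dark while the target remains. For activation and a full recovery day separately, I'll subtract baseline and control changes and test Gal80's effect. I'll schedule the duration series only if the decrease survives alongside induction.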